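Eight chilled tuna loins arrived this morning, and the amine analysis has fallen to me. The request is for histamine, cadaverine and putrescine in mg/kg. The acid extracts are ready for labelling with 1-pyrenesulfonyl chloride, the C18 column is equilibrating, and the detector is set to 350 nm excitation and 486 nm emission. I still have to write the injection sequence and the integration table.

I should allow for five peaks from these three amines. The two linear ones give one each, but completely labelled histamine can give three excimer peaks, far apart despite sharing a mass. That rests on little evidence, so my sequence starts with a reagent blank and a histamine-only dilution series. I will inspect each trace from end to end for peaks that track concentration.

The early ones could pass for contaminants. The last may hide in cadaverine's tail and exaggerate it, so I need a resolution of at least 1.5 there. My table will define histamine as all its confirmed areas added together, in standards and tuna.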